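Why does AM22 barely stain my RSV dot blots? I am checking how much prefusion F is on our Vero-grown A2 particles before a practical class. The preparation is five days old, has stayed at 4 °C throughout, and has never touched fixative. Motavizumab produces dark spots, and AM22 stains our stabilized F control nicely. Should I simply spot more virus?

**Best answer:** More virus is unlikely to help. Your controls indicate that F is present but has refolded, which happens irreversibly even in the cold. Expect unfixed A2 to lose nearly all its prefusion signal within about three days.

Ask for a new harvest, scraped and clarified cold with no sonication, and use it the same day. Around 60 hours after infection is a starting point. To refine the timing, titrate samples and stabilized standard in a sandwich ELISA whose capture antibody blocks neither detector. At a linear-range absorbance, multiply standard concentration by sample dilution factor for each detector, then divide the AM22 value by the motavizumab value.

For a later class, fix the fresh material for 12–24 hours at room temperature, testing formaldehyde concentrations across and beyond 0.016–0.18% alongside an untreated aliquot. That window is only lightly tested, so take the middle of whichever range preserves your ratio and total F. Dialyze into 550 mM sodium chloride, freeze at −80 °C, and recheck a thawed aliquot. Confirm inactivation separately before students handle it.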